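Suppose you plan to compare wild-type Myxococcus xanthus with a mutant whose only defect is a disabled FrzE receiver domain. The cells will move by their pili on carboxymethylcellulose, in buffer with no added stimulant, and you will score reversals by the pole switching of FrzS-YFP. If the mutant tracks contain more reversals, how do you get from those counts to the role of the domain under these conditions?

The buffer contains no stimulant, so pathway drive is weak. This mutant stops reversing under strong drive, from high isoamyl alcohol or a hyperactive receptor, and its lost brake can then be mistaken for an activator. Neither source of drive is present here.

A cell reversing at rate r for time t gives, on average, rt events. Summing over cells gives r = total reversals / total tracked time. Under weak drive, losing a brake raises r. Calculate both rates, and if the mutant's is reliably higher, conclude that the domain inhibits reversals under these conditions.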